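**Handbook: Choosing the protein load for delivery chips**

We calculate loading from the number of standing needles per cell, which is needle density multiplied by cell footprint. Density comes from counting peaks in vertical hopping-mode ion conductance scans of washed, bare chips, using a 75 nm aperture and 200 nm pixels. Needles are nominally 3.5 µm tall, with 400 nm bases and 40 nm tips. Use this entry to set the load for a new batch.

1. Check detectability before counting. The wall angle, arctan[(base width − tip width)/(2 × height)], is about 3° from vertical. These walls barely obstruct current, and the tiny tips fall between pixels, so standing needles can vanish.
2. Rescan with the pipette and hopping axis 33° above the chip, because facing the walls improves detection. Keep hops above height/sin 33° for clearance, and rotate the chip to uncover shadowed needles.
3. Calculate loading from those counts in substrate coordinates. Evidence is limited, so confirm detection on a known array first.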